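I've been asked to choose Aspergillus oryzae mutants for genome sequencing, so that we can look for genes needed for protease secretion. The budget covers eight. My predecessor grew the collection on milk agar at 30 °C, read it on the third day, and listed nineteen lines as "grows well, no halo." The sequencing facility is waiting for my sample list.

Those nineteen may include normal secretors whose mycelium covered the agar they cleared, and sequencing them would waste the budget. Looking sooner may show little, since enzyme takes time to accumulate. I'll regrow them beside the parent for 3 days at 30 °C, mark the edges, and keep them wrapped at 4 °C for 7 days. Expansion stops there, but proteolysis continues, letting hidden halos emerge. If the edges hold and the parent clears, I'll compare widths, (clearing diameter − colony diameter)/2. Lines still negative get a supernatant assay before I order anything.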